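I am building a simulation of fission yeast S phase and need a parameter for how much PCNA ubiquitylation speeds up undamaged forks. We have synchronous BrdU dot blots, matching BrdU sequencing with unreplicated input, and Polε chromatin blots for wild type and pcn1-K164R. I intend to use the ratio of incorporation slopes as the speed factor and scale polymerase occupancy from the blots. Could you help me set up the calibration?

Your only strain representing absent ubiquitylation also carries an altered clamp. K164R behaves as partly defective PCNA, for unknown reasons. Deleting the ubiquitin ligase Rad18 does not reproduce its slow bulk replication, and deleting Rad18 or the SUMO ligase Pli1 does not reproduce its low bound Polε. Your two parameters would probably describe mostly the substitution, and every prediction would inherit that error.

First, decide which phenotypes belong in the simulation. Grow rad18Δ, pli1Δ and rad18Δ K164R alongside your existing pair. The literature is not unanimous, so this also tests whether the pattern holds for you. Include an effect under ubiquitylation only if it appears in both rad18Δ and K164R and is no stronger in the double mutant. Give effects peculiar to K164R their own term. Estimate entry time separately, or a slightly late start could be fitted as slow forks.

Second, build the calibration data from wild type and rad18Δ. For each sample, compute G = dot-blot signal / signal after replication ends. For each bin of roughly 300 bp, compute E = depth-normalised immunoprecipitate counts / unreplicated input. The locally replicated fraction is E × G / E(full), where E(full) is that bin's fully replicated value.

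Third, fit these fractions against G with cumulative normal curves. Use the strain differences at G = 0.25, 0.5 and 0.75 as your targets. Expect a lag in late regions between origins and none at early origins, with little change in overall rate.

Fourth, constrain the interpretation. Examine origin usage in hydroxyurea-treated cultures. Look for less PCNA on late S-phase chromatin and for more single-stranded gaps by labelled gap filling. Blot for ubiquitylated PCNA after denaturing lysis, as native lysis loses it.

Finally, label any term in which retained PCNA helps Polδ complete Okazaki fragments as a hypothesis. Imaging supports lower bound Polδ in rad18Δ only in hydroxyurea, and single ligase deletions leave other or redundant modifications untested.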